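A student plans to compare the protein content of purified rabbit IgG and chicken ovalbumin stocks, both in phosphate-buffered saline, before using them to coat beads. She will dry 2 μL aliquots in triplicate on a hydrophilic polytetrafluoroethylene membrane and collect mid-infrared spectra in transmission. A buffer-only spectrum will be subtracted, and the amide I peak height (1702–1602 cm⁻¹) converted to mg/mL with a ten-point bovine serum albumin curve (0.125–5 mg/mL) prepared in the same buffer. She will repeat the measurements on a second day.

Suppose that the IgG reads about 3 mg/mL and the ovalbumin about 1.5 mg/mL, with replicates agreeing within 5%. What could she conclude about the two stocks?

Each aliquot delivers roughly 3–6 μg of protein to the membrane. Nothing is washed or transferred afterwards, so only water leaves. Protein could dry unevenly or partly outside the beam, but samples and standards share the same buffer, volume and concentration range, and should deposit similarly. Phosphate absorbs well away from amide I.

The dried protein is then measured mainly through its backbone carbonyls, whose number per milligram varies little among these proteins. Their folding does differ: IgG is rich in β-sheet, albumin is largely helical, and ovalbumin is mixed. This shifts and reshapes the band, but the window includes all their maxima. Peak height could carry a bias of roughly 10–20%, far short of that needed to create a twofold difference. Attached carbohydrate goes largely uncounted, but represents only a few percent of either protein's mass.

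She can conclude that the stocks contain about 3 and 1.5 mg/mL against the albumin standard, so the IgG has roughly twice the protein by mass, which is adequate for planning bead coating. In molar terms, they are about 20 μM IgG and 34 μM ovalbumin.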